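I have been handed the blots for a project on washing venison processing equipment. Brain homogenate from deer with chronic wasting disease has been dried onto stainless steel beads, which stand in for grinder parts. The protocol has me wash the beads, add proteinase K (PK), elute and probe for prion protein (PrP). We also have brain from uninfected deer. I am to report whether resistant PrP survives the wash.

My instinct is to look for a core running 6–8 kDa lower, but that expectation comes from digesting homogenate. Here the enzyme meets protein stuck to steel, where resistant PrP can simply fade and stay at the same height. If I insisted on smaller bands, I might call dirty metal clean.

I therefore need another way to distinguish resistance from poor digestion. I will coat beads with uninfected brain in the same way, and run both sets with and without PK. The uninfected signal must start strong and disappear, and I will titrate the enzyme until it does. Alongside them, uninfected homogenate should clear and infected homogenate should shift. Then any PrP my core antibody finds on digested infected beads counts, shifted or not, and I can compare the wash with water and sodium hydroxide.

I cannot assume deer prions will stay unshifted, since the evidence is slim and comes from mouse-adapted material. I will check beads that have had no cleaner first. Nor will I describe blank samples as noninfectious.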